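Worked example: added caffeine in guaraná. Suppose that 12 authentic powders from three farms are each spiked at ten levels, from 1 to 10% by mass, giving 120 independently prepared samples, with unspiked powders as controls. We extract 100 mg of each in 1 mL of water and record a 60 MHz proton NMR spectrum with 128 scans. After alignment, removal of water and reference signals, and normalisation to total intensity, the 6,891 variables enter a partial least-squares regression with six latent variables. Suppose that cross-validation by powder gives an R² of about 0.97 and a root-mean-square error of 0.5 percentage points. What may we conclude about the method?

Proton NMR signals grow in proportion to concentration, so added caffeine raises its three methyl singlets and its ring proton signal together. Partial least squares compresses such correlated changes into a few latent variables.

With 6,891 variables and only 120 spiked samples, could six components be fitting noise? That could flatter the fit to the training data, but our figures come from powders held out with all their spiked versions. Noise fitted in the other powders would not predict these samples, and would tend to increase their error. The spike levels have a standard deviation of about 2.9 percentage points, roughly the error expected from guessing the mean, so an error of 0.5 reflects real predictive ability.

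We may conclude that the method measures added caffeine over the 1–10% range in guaraná powders like these, with a typical error of about half a percentage point. That error already includes the natural variation among the twelve powders, making this a useful screen for additions of a few per cent.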